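A needle entering a medaka fish egg is traditionally aimed at the cytoplasm. There, two common DNA constructs produce about equal amounts of protein. Aim at the yolk and one far outproduces the other, possibly because its promoter, the gene's switch, is particularly active in the surrounding layer.

Eggplant breeders meet something similar when raising embryos from immature pollen. Certain lines produce only shapeless tissue on the standard medium, but form embryos on a dilute, low-sugar one with a different hormone. The decisive ingredient is unknown. What connects fish and plant is that a customary choice conceals what some candidates can do.

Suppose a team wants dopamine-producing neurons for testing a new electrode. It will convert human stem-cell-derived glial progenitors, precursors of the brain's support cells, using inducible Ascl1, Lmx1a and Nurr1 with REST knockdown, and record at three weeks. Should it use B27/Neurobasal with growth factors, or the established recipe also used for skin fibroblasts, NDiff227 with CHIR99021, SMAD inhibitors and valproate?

The established recipe is this field's cytoplasm or standard plant medium, and the progenitors are the candidate it may shortchange. The analogies can't say which medium wins, but for these cells the answer is known. The richer recipe produces few neurons bearing tyrosine hydroxylase (TH), an enzyme needed to make dopamine, and a faint signal could get a good electrode rejected.

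The team should take B27/Neurobasal, where TH efficiency is roughly twelvefold higher at two weeks and remains far higher at three, though the evidence comes from one laboratory. Perhaps cells already close to neurons need less persuasion. It should supply 2 µg/mL doxycycline from the day after transduction onwards, change medium on day 3, and keep the growth factors while omitting CHIR99021, the SMAD inhibitors and valproate. That choice is specific to the starting cell: for fibroblasts, it should use N2-supplemented DMEM/F12:Neurobasal and retain CHIR99021 and the SMAD inhibitors.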